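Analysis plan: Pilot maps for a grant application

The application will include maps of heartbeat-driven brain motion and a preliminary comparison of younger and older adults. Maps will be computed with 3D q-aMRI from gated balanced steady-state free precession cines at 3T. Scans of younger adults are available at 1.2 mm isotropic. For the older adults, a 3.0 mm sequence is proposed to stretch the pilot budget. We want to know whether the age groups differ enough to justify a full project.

Acquisition. Older adults will be scanned at 1.2 mm isotropic, in place of the proposed sequence. This matches the younger group and lies within the 1.2 to 1.8 mm range where the maps are visually consistent.

Rationale. A 3.0 mm scan would not provide a cautious lower estimate. In human brain cines of this type, q-aMRI returns greater displacement from coarse voxels than from fine ones. Because voxel size would coincide with age group, the application could present a protocol difference as stronger pulsation in later life.

Processing. One set of parameters will serve both groups. We will not rely on a shared matrix and equal smoothing in millimetres to reconcile resolutions, since the excess survives both steps. Its size is not established, so it cannot be subtracted either.

Reporting. Figures will show regional apparent displacement on one colour scale, with the acquired resolution in the caption. Any 3.0 mm data will stay out of the group maps and the sample size calculation. The pilot budget will be costed for 1.2 mm scans throughout.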